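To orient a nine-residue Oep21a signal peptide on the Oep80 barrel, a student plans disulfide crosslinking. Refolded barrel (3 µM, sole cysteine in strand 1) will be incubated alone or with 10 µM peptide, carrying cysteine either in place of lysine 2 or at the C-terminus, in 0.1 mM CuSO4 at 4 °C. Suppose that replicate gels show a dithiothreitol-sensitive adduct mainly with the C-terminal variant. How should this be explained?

A disulfide forms only when two sulfur atoms meet. An adduct that requires peptide and disappears with dithiothreitol therefore indicates that the peptide's cysteine can reach the one in strand 1. Its shift should be about 1 kDa, readily distinguished from a disulfide-linked barrel dimer in the barrel-only lane.

One alternative is that replacing lysine 2 weakens binding, so that this variant crosslinks poorly regardless of orientation. Producing a strong contrast would require a severalfold fall in occupancy. That is possible if the lysine makes a key contact, but an edge-bound signal strand is held largely by backbone hydrogen bonds and hydrophobic side chains, most of which are preserved. The peptide is also in excess, and covalent trapping accumulates product from transient binding. By comparison, the two cysteine positions lie roughly 20 to 25 Å apart in an extended strand, enough to decide whether a disulfide can form at all. Geometry is the likelier cause.

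Copper can also consume peptide as disulfide dimers or promote chance coupling. Both variants face these reactions, however, and at micromolar concentrations a bound, well-placed thiol should have a large advantage over random encounters.

The result is best explained by a preferred binding orientation, with the peptide's C-terminus near the strand 1 cysteine and its N-terminal end pointing away. This fits signal pairing along strand 1 at the barrel seam, and indicates antiparallel pairing if that cysteine lies toward the strand's N-terminal end. Weak crosslinking of the other variant can reflect flexibility or chance encounters. The experiment supports orientation without fixing the exact register or affinity.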